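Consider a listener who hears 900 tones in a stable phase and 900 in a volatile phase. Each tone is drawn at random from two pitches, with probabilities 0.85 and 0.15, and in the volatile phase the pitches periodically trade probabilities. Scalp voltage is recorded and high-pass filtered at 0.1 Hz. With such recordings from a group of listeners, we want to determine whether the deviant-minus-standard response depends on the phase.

The natural first choice is to keep tones preceded by five identical ones. Its cost follows from how runs arise.

With pitch probabilities p and q, a change after at least k identical tones has probability pᵏq + qᵏp. Ignoring reversals, N tones therefore supply n ≈ N(pᵏq + qᵏp) deviants. Taking tone k + 1 of each run supplies a comparable number of standards. For N = 900, n is about 60 when k = 5 and 115 when k = 2.

Each epoch carries noise σ, enlarged by the drift that gentle filtering leaves. Each average thus has variance σ²/n. The phase comparison adds or subtracts four averages, giving standard error 2σ/√n, whereas the overall mismatch has only σ/√n. Sixty trials can therefore establish the large overall response while missing its smaller modulation.

Lowering k to two reduces the comparison's error from 0.26σ to 0.19σ. So, in both phases, label changes after at least two identical tones as deviants and third tones as standards.

This assumes that shorter runs preserve the effect, for which evidence is limited. Prespecify two, then check whether five gives a similar estimate with a wider interval.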